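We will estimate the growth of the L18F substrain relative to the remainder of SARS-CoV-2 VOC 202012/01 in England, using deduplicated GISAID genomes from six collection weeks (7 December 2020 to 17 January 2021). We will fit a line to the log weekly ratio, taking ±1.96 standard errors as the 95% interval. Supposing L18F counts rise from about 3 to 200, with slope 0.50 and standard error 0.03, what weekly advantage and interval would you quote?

I would quote about 1.65-fold per week, with a rough 95% interval of 1.4 to 2.0. The proposed calculation gives 1.55 to 1.75, which is too narrow.

A count of three carries a log-scale sampling error of about 0.6. Assuming roughly geometric growth to 200, counting noise alone gives the unweighted slope a standard error near 0.09, three times that reported. A value of 0.03 therefore suggests that six points lined up fortuitously, and 1.96 is also too small for four residual degrees of freedom. Refit the counts by binomial regression, allowing for overdispersion. Even that should give a standard error of roughly 0.05 or more, although the advantage remains clear.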